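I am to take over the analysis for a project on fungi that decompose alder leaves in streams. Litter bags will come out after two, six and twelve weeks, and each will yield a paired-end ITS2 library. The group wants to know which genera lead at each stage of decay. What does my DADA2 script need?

I need reads to survive processing about equally across genera, and I can't assume they will. In ant fungus gardens, Trichoderma and Meyerozyma reads suffer a sudden fall in quality partway through, and ordinary filtering and merging can remove either genus even when it dominates. A loss like that would give me the wrong succession. Whether stream fungi behave this way is unresolved, so I'll start from what works in the gardens.

The step that matters comes first: Trimmomatic in paired mode, with SLIDINGWINDOW:5:20, on every raw library. Each read gets cut where its own quality fails, which takes Trichoderma from hardly any merged pairs to about four fifths. Then I'll strip primers, call filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, denoise and merge.

For the three bags with the poorest retention and one normal bag, I'll compare trimmed and untrimmed output. Genera that jump are the ones I would have missed. Long variants that vanish may have lost their overlap, and I'd try softer trimming or concatenating pairs for those. The window trim goes at the top of the script.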